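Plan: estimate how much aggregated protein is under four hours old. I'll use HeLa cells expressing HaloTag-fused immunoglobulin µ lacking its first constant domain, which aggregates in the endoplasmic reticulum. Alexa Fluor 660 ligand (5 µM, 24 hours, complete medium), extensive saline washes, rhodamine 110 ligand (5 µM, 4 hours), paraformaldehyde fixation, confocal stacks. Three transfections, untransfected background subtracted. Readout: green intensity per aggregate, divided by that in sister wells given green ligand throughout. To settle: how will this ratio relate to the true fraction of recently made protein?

Let's follow an old µ chain. It enters the endoplasmic reticulum as it is made and aggregates there, with its tag in the lumen. To mark it as old, our first ligand must cross both the plasma membrane and the reticulum membrane. But the Alexa Fluor 660 ligand is charged and cell-impermeant, intended for surface labelling. Over 24 hours some will be endocytosed, but that delivers it to endosomes and lysosomes. We need nearly every old tag blocked, and we can expect almost none to be.

Could we also lose the first label by exchange during the washes or chase? The HaloTag bond is covalent and effectively irreversible, so we can dismiss that. The trouble is that the sites were never filled.

Now we add the rhodamine 110 ligand, which does enter cells. It finds empty tags on old and new chains alike, and fixation holds both in place. In our sister wells it labels essentially the same population. Four hours might label dense aggregate cores less completely than continuous exposure, but that shortfall would reflect access rather than age.

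So we should expect a ratio near one whatever the true young fraction, overestimating it and suggesting almost complete renewal in four hours. We should replace the first ligand with a permeant one, such as the tetramethylrhodamine or Janelia Fluor 646 ligand. Then we check that it lights up the aggregates, and that green added straight after the block, with cycloheximide preventing new synthesis, gives only background.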